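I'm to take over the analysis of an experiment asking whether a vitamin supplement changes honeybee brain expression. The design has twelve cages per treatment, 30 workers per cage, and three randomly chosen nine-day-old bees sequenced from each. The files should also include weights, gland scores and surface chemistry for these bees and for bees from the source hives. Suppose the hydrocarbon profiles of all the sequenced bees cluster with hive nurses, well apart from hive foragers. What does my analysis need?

My first concern with caged workers is whether equal age conceals two physiological states. They split into nurse-like and forager-like groups by day 8, even in an unlit incubator, and nine-day-old bees in groups of 30 are within the range where that happens. Something like ten times as many brain genes differ between those states as between gut microbiota treatments. If the supplemented group held more forager-like bees, I could mistake that for a vitamin response, or miss a real one.

The way to find out is to sample randomly across cages and compare cuticular hydrocarbons with those of hive nurses and returning pollen foragers. That means ten minutes in hexane for each gutted thorax and abdomen, concentration to about 100 µL, gas chromatography–mass spectrometry, and Ward clustering on Euclidean distances between relative peak areas. With bees in both clusters, I'd try classifying before choosing brains and balancing the treatments, on a small scale since the advantage isn't established.

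But that comparison is already in my files. Every sequenced bee sits with the nurses, and the foragers stand well apart, so the profiles can distinguish the states and only one is present. The profiles also come from the very individuals whose brains I'm analyzing. I have nothing to balance and no reason to ask for extra bees.

So my steps are the ordinary ones:

1. I'll match each library to its bee, cage, source hive and treatment.
2. I'll check library quality, filter out barely expressed genes and normalize the counts.
3. I'll test the supplement with cages as the replicates, since three cage-mates aren't independent, and account for source hive.
4. I'll correct for multiple testing and report effect sizes.
5. I'll describe the sampled bees as nurse-like, showing the clustering with the weights and gland scores.

I'm going ahead with the standard comparison of twelve cages against twelve.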